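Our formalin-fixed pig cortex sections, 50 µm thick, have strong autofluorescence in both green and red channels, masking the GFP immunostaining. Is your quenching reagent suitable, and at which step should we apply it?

It should be suitable if it is a lipofuscin quencher of the Sudan Black type, so check that on the datasheet. Signal in both channels usually reflects lipofuscin (granules) or fixation (diffuse haze), which an unstained section will distinguish.

Apply this type after the secondary antibody and final washes. For Sudan Black B itself, use filtered 0.1% in 70% ethanol for 10 to 20 minutes, rinse in PBS without detergent, and mount in aqueous medium. Compare treated and untreated sections first, as specific signal can also dim.

For diffuse haze, try fresh 0.1% sodium borohydride in PBS for 10 to 20 minutes before blocking, then wash thoroughly. If background persists, detect GFP with a far-red secondary, checking that the quencher adds no background there, or switch to DAB.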